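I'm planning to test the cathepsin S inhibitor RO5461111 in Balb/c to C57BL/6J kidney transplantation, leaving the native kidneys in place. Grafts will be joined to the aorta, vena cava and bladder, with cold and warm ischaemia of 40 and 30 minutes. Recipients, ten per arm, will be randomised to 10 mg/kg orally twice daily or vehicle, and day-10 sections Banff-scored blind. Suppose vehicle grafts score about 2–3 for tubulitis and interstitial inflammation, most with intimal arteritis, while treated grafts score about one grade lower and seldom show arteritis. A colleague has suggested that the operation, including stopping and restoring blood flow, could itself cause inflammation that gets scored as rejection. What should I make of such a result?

Your colleague is right that clamping, cold flushing and rewarming injure tubules and recruit leukocytes. To explain your result, though, that injury would need to produce substantial tubulitis and arteritis at day 10. These ischaemia times should mainly leave regenerating tubules and a mild infiltrate. Intimal arteritis in most grafts strongly indicates rejection across this full MHC mismatch, and both arms share the same surgery.

Of the other steps, sutures cause local inflammation, and the bladder connection can obstruct or admit infection, which the native kidneys would mask. Those problems are usually sporadic and recognisable from dilatation or neutrophilic casts, and they wouldn't explain arteritis within the kidney. Anaesthetic, flush solution, dosing stress and vehicle are matched between arms. The inhibitor itself might also dampen ischaemic inflammation, but that component is probably too small to account for a whole grade and the loss of arteritis.

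I would read this as evidence that RO5461111 attenuates acute T-cell-mediated rejection histologically at day 10. A few syngeneic grafts would define the surgical background, which I expect to be low, but your comparison stands without them. It doesn't establish better graft function or survival, or that impaired antigen presentation is the mechanism.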